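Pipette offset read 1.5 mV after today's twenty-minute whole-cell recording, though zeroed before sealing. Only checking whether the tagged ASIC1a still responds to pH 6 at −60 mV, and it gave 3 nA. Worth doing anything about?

No, that recording is fine. A drift of 1.5 mV over twenty minutes is ordinary, and it means your holding potential was off by about that much at the end. With ASIC1a reversing well positive of zero in standard solutions, that changes the driving force by only 1 to 2%. A 3 nA response answers your question, so note the offset and carry on without correcting anything.

If the drift starts reaching about 5 mV, or the baseline wanders with an open pipette in the bath, rechloride the silver wire and check the bath reference.

Should you later want to compare tagged and untagged channels quantitatively, series resistance will matter much more. At 3 nA, an uncompensated 5 MΩ costs 15 mV, so compensate by 70 to 80% for those recordings.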